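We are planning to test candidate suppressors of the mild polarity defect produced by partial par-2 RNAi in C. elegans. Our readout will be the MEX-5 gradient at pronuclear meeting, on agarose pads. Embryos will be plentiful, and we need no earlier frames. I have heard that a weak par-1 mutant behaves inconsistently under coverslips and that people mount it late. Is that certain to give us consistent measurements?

No, although it is a sensible precaution for you. Compressed par-1(T983A) zygotes can indeed give variable results. The blame could lie with force on a polarizing cell or with early life outside the uterus, and late mounting is the first remedy to attempt because it avoids both. Your knockdown may not share that sensitivity, and differences in RNAi strength will remain however you mount.

Since you can spare embryos and need no early stages, the precaution costs little. Check each zygote by transmitted light immediately after lowering the coverslip. Take it if the maternal pronucleus has started toward the paternal one and meeting has not passed. Spotting two pronuclei is not proof of that. Skip anything younger or unclear, and make the choice before opening the fluorescence shutter.

To learn whether mounting matters in your knockdown, compare gradient means and spreads after early and late mounting, each with and without spacers thicker than the embryo. Do that first if a candidate strain yields few embryos. For the present design, mount candidates and controls late and measure them all at meeting.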